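How much of a recipe do I treat as scenery? I've been reading about vesicle-budding assays, which run in over 100 mM acetate. Acetate fits the coat-protein pocket that picks up cargo, so it possibly reduces capture and blunts a drug aimed at that pocket.

Then there's iodixanol, added to collagen gels to improve their optics. Mixed in before warming, it stops collagen assembling into fibrils, well below the concentration needed for clear imaging, and the mixture stays liquid. Both are helpers used in bulk that can obstruct the process they serve.

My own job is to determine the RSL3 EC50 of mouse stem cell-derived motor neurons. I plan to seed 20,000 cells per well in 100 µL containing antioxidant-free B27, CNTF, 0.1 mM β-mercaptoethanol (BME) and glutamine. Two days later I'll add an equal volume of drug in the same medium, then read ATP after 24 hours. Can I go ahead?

I also have a helper in huge excess in every well, and at that excess it needn't be very reactive to interfere. BME is my acetate or iodixanol, and ferroptosis is the process that might stall. My EC50 would come out high, or be unreachable, and I'd call the cells resistant.

The match has limits. Iodixanol can probably be soaked in once the gel has set, but my process runs throughout the exposure, so BME must stay out for all 24 hours.

Although RSL3 hits GPX4 directly, downstream of cysteine supply, BME can protect against it even with antioxidant-free B27. Radical scavenging is only a proposal, and other labs get mixed results, so I need my own comparison. I'll split one differentiation and replace the medium outright, with or without BME, making the drug dilutions to match. Each arm gets twofold steps from 2 µM to below 1 nM, its own vehicle wells and blanks, and a 1 µM ferrostatin-1 rescue. Provided the cells tolerate removal, I'll take working doses from the BME-free curve.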